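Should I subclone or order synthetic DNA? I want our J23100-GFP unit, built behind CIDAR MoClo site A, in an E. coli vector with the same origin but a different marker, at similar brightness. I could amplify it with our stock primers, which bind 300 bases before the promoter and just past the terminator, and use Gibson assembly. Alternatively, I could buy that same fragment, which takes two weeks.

Best answer: Moving a minimal promoter between vectors often changes its immediate surroundings. That can alter expression, probably through polymerase contacts upstream of the -35 box. Swapping just the four-base scar from A to E costs J23100 about twelvefold. Designed spacers don't reliably prevent such shifts, so people who must change junctions screen random 36-base ones against their original level.

That effect requires different bases next to the promoter, however. Your fragment brings along scar A and hundreds of bases before it, far more than a promoter-bound polymerase covers. You're keeping the junction already, and synthesis would deliver an identical one.

So subclone. Amplify with a proofreading polymerase, remove the template with DpnI, assemble, select on the new antibiotic and sequence as usual.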